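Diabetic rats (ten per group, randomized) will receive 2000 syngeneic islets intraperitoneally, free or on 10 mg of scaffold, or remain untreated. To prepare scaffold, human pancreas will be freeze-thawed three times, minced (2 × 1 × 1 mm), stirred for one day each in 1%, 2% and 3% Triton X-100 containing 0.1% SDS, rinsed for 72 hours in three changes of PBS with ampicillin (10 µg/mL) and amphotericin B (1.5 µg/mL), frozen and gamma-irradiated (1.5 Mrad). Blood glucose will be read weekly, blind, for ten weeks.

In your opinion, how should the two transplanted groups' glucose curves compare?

Both transplanted groups should fall below the untreated rats within a week or two, and the scaffold group will probably settle lower and hold its control longer. The size of that gap is hard to predict.

Two thousand syngeneic islets are a substantial graft and face no allograft rejection, but free islets scatter in the peritoneum and engraft inefficiently. Pancreatic matrix offers anchorage and restores some of the survival signals lost during isolation.

Could leftover detergent kill the attached islets and erase that advantage? It would have to persist at membrane-damaging levels, yet the SDS starts at only 0.1%, and pieces 1 mm thick exchange solutes over hours. Three changes of excess PBS over 72 hours should cut free detergent by orders of magnitude. Traces released from just 10 mg of scaffold will then be bound by albumin and diluted in peritoneal fluid. The antimicrobials are at or below ordinary culture concentrations, and irradiation leaves no chemical sterilant behind. Scaffold toxicity is therefore unlikely to alter the order of the curves.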